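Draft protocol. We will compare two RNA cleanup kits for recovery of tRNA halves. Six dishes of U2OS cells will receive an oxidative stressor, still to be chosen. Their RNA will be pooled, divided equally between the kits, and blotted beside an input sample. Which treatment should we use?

Comments. Picking a stressor by its label misleads when the response is then credited to that label. Customary arsenite frees RNases from RNH1 even with N-acetylcysteine present, while peroxide only inhibits the RTCB ligase. Work on oxidation needs menadione (100 µM, two hours), which does both and is blocked by that antioxidant. Here, however, both kits receive identical material, so the origin of the halves cannot change their ranking. Arsenite will do.

1. Treat with 500 µM sodium arsenite for two hours.
2. Pool and split the RNA as drafted.
3. Since labs report mixed responses, confirm halves in the planned input lane, and express recovery against it.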